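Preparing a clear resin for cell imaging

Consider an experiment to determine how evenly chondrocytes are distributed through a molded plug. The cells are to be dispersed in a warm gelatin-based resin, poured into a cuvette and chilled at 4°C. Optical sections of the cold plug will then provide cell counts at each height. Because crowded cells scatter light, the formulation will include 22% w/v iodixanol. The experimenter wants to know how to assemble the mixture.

Standard practice is to blend the index-matching agent into the liquid before casting, a habit that fails with native collagen I. Iodixanol at only 3% prevents neutralized collagen from setting during its normal thirty minutes at 37°C. Such gels are best formed first, with soaking tested afterward on a spare.

The matrix in this example is gelatin, and it is set by cooling. Although gelatin is derived from collagen, gelatin-based resins still set at 4°C with 22% iodixanol present. Premixing is therefore appropriate, and it distributes the agent throughout the plug without any wait for diffusion.

For each milliliter of finished resin, include 220 mg of iodixanol, counting the volume of its stock solution toward the total so that the gelatin is not overdiluted. The expected refractive index is 1.335 plus 0.0016 for each percent of iodixanol, or approximately 1.37. Keep the formulation isotonic and make any fine adjustment by refractometry.

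The experimenter should blend the iodixanol into the warm resin, disperse the cells, fill the cuvette and chill it as planned.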